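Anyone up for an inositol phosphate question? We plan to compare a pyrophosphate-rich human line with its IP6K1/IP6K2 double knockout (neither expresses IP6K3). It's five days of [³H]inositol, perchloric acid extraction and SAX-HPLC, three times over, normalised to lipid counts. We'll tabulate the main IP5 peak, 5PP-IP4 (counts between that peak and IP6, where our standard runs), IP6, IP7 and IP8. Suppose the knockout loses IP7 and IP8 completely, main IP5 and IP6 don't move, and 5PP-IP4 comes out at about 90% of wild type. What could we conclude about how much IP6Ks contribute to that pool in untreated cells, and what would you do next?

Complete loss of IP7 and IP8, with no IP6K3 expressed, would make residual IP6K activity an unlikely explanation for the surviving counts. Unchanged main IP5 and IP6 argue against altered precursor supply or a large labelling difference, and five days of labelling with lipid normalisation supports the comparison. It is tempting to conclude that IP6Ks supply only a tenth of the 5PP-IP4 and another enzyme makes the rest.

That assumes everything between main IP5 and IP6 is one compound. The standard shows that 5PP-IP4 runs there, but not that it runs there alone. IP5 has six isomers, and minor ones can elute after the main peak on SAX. They would carry the same label, so the next question is whether the knockout changes them too. An unchanged main IP5 peak doesn't answer that. If a minor isomer gained nearly as many counts as 5PP-IP4 lost, even a dominant 5PP-IP4 pool could vanish with little change in your table.

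The plan gives no way to predict whether that happens, or which way an isomer would move. What experiments have found, from a narrow base, is that I(2,3,4,5,6)P5 or its inseparable enantiomer can rise when IP6Ks are removed. It elutes ahead of the 5PP-IP4 peak, which can fall strongly in the same cells without quite disappearing. The identity of that remainder is unknown.

I would treat the 90% as uninformative about how much IP6Ks contribute, and resolve the window next. Run both genotypes with finer fractions and standards for I(2,3,4,5,6)P5 and 5PP-IP4, then tabulate the two peaks separately, normalised to lipid counts, in each of your three repeats. If the earlier peak rises as the later one falls, pooling was hiding the IP6K contribution.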